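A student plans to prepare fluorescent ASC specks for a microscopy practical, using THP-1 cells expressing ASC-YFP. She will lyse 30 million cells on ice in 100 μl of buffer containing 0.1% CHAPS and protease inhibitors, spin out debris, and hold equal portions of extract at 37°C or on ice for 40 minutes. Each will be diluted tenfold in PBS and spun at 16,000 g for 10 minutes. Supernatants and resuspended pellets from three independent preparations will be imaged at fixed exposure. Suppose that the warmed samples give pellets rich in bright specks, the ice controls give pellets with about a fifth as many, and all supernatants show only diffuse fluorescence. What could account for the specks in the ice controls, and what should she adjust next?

Thirty million cells in 100 μl makes a very concentrated extract, in which ASC can nucleate spontaneously. Ice slows assembly without abolishing it, so some specks can form during lysis, incubation or brief warming in handling. Others may have existed in the cells and survived the clearing spin. Pelleting concentrates both kinds, leaving soluble ASC-YFP as diffuse fluorescence.

Could YFP be making ASC aggregate or pellet? Untagged ASC also assembles through its pyrin and CARD domains, and micron-sized specks sediment at 16,000 g with or without a tag. Both portions contain the same fusion, so it does not undermine the fivefold effect of warming, and fluorescent specks are what she wants anyway.

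The preparation has worked, and she can use the warmed pellets as they are. For a cleaner control, she should prechill the PBS, tubes and centrifuge and work quickly. A portion pelleted immediately after clearing will show whether specks are already present, calling for better clearing, or accumulate on ice, calling for a slightly more dilute extract.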